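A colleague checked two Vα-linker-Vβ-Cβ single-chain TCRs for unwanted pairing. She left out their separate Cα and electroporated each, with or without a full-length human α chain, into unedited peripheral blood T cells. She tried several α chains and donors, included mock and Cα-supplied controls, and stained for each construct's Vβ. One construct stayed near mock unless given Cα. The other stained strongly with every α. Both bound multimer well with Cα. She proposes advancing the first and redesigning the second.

Her reading is sound. Surface rescue by an α chain misleads when it is measured in TCR-negative cells, where α has no β to pair with. Nearly any lone α can then bring a three-domain construct to the surface, and a useful receptor may be rejected for pairing that would largely disappear in a T cell.

She used unedited blood T cells, which make their own full-length β chains. Every added α therefore had a normal partner available, and the second construct picked it up anyway. There is no reason to discount that signal or to repeat the screen in a cell line with added β.

She can finish the analysis in the ordinary way:

1. Gate on live, single T cells, and check that delivery was comparable for the two constructs.
2. Subtract each donor's mock staining, since some T cells naturally use the same Vβ family.
3. Compare each construct's signal with and without added α, using its Cα-supplied sample as the reference for intended expression. Keep Vβ as the readout, because these cells already display CD3.
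4. Check that the gap between constructs exceeds the variation among replicates and donors. There is no established pass mark.
5. Advance the first construct, which combines good multimer binding with little unwanted surface expression, and send the second for redesign.

A reasonable redesign is a disulfide between Vα and the C-terminal end of the linker. This can reduce displacement of the construct's own Vα, although borrowing of another chain's Cα may continue. Experience with that change is limited, so she should retest the modified receptor.

Her report should describe the finding as pairing with full-length α in primary T cells. Vβ staining does not show whether a new specificity formed or establish clinical safety, but it supports the choice she is making.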